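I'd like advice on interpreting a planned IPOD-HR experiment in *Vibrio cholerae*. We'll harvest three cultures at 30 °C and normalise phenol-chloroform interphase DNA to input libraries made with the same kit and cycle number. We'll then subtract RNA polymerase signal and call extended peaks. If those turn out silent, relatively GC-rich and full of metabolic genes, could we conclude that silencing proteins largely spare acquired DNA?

Amplification bias against AT-rich DNA is the obvious objection, but your matched input should largely cancel it.

The harder problem is inferring absence from an extract, since whatever extracts poorly will seem rare even when abundant. Biofilm workers meet this when ethanol leaves extra stain behind in treated films, masking a real increase.

Your interphase could likewise leave out silencer-coated islands, so you would declare them spared precisely because you had failed to collect them.

You therefore couldn't draw that conclusion. The peaks you describe are expected in *V. cholerae*, whose AT-rich acquired regions overlapping H-NS binding often lie in sustained negative signal. Those complexes probably partition elsewhere.

Invert the scores, set new thresholds and call a second class of domains. Keep only reproducible, quiet regions that are already depleted before polymerase subtraction, as that step can create false troughs. Then compare both classes with the rest of the genome for AT content, mobile elements and known H-NS sites.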